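A gene called ORF2819 gives Listeria monocytogenes the PCR type IIb, commonly read as lineage I. Some lineage III strains have that gene too. Where they occur, as in fruit packinghouses, a flawless PCR overcounts lineage I, and sequence comparison is needed to correct it.

Yeast biologists use release of the protein Cdc14 to mark the onset of meiotic chromosome separation. In mutants lacking Mad2, release often precedes that stage, so separation is called early. Nobody knows why, but scoring loss of the chromosome-linking protein Rec8 avoids the error.

These cases have a common logic, whatever their mechanisms. The signal is real, but its usual interpretation has been carried too far.

**Exercise**

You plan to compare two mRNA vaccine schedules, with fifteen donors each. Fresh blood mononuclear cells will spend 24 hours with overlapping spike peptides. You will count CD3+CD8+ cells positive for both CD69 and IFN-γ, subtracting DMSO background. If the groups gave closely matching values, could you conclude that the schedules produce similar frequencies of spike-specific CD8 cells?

**Solution**

The plan equates a marker rule with a cell type. Outside the conditions where such a rule is exclusive, it adds other populations to the total. CD69 with IFN-γ corresponds to the PCR band or Cdc14 release, and long culture to the unfamiliar habitat or mutant.

By 24 hours, IFN-γ from peptide-specific cells is known to activate mucosal-associated invariant T (MAIT), γδ and NK cells, which may then account for most producers. MAIT cells especially inflate the CD8 count, so a group rich in them could match another while having fewer specific cells. A real difference could be lost.

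The conclusion must therefore wait for a count free of bystanders. CD69 cannot provide it, since they upregulate it, and DMSO cannot reproduce activation that depends on the peptide response. Use about eight hours of stimulation, or identify lineages independently. Starting from live CD3+ singlets, exclude TCRγδ+ cells and Vα7.2+CD161-high MAIT cells before gating CD4 and CD8, in peptide and control wells alike.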